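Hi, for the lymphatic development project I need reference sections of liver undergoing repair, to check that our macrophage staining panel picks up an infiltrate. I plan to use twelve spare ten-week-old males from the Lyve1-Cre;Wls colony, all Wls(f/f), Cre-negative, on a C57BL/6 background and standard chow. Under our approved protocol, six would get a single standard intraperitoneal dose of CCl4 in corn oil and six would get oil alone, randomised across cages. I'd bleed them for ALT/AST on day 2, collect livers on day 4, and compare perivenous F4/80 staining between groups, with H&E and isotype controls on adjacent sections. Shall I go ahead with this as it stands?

I need these mice to behave like ordinary adults given a single dose of CCl4. The injury depends on CYP2E1 in perivenous hepatocytes activating the compound, and that expression is maintained by Wnts from neighbouring endothelium. The colony name gives me pause, because Lyve1-Cre is active in liver sinusoidal endothelium, where deleting Wls could disturb zonation or repair. But all twelve animals are Cre-negative, and an unrecombined floxed allele should function normally. Even if unnoticed germline recombination in a parent had passed on one deleted copy, the remaining copy should sustain Wnt secretion. I have no good reason to expect resistance.

Ten-week-old C57BL/6 males on standard chow are routine subjects for this model. The strain's relatively modest fibrosis under repeated dosing is irrelevant to an acute infiltrate.

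Next I check the timing. Transaminases peak at around one to two days, so the day 2 bleed should confirm injury even if they have begun to fall. By day 4, repair is under way and macrophages should still be clustered in the centrilobular areas they are clearing. Newly recruited monocytes express less F4/80 than Kupffer cells, but many will have matured by then.

Resident Kupffer cells will stain in both groups, and F4/80 alone won't establish where the cells came from. For reference sections, though, I only need a recognisable perivenous accumulation relative to oil controls. Adjacent H&E will locate the lesion and show the infiltrate independently, while the isotype sections will expose nonspecific binding to necrotic tissue. Randomisation across cages takes care of housing effects.

I see little risk that this design will fail to supply the repairing liver needed to test the panel, so I would go ahead as it stands.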